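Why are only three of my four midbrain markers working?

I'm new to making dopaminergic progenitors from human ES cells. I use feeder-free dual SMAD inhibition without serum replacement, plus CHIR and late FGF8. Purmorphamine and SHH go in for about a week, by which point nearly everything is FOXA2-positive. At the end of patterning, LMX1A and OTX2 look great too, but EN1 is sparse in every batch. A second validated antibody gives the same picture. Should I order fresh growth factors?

Best answer:

Before ordering anything, try leaving purmorphamine in until patterning is over.

It's easy to assume that a FOXA2-positive sheet makes enough SHH to look after itself. However, FOXA2 comes up before the cells have a complete midbrain identity, as do LMX1A and OTX2. All three can look perfect while EN1 still stands to gain a lot from continued agonist. That puts early withdrawal on the suspect list beside WNT and FGF8.

Here is a starting calendar, using Neurobasal with B27:

- On day 0, add LDN193189 (100 nM), SB431542 (10 µM) and CHIR99021 (about 0.8 µM). Adjust CHIR so OTX2 mRNA falls a little and GBX2 stays off.
- On day 1, add purmorphamine (2 µM) and SHH (100 ng/mL). Adding them sooner risks weaker LMX1A or erratic batches.
- On day 5, take out SB431542.
- On day 9, bring in FGF8b (100 ng/mL).
- On day 11, turn CHIR up to 7 µM.
- On day 16, harvest, with purmorphamine, SHH, FGF8b and CHIR still present. EN1 keeps spreading after day 13, so the wait helps.

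The support for this is still slim, and the mechanism hasn't been tested. Check it on your line with parallel wells whose only difference is losing purmorphamine after a week. Harvest them together, and do at least three independent differentiations.

Count EN1/LMX1A double-positives over total DAPI nuclei, since RNA levels won't tell you how many cells converted. Go with whichever duration reliably gives more without sacrificing FOXA2 or OTX2. Only then tinker with harvest timing and, separately, the CHIR jump.

EN1 can also mean anterior hindbrain, so look for OTX2 in the same cells and low GBX2 and KROX20. Your eventual TH neurons should keep both EN1 and FOXA2.

For other readers, the payoff may differ in recipes lacking SHH, FGF8 or the CHIR jump. If an early WNT boost already gives you plenty of EN1, extension may add little, and any graft benefit is unproven.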